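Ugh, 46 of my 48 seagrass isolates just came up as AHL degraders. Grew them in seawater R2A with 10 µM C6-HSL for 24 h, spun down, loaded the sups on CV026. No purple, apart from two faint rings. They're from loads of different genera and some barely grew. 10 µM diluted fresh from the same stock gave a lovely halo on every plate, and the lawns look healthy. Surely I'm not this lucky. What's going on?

Most likely it's the medium. Incubating 10 µM C6-HSL in seawater R2A can abolish the CV026 response with no cells present, which would explain why even the poor growers look positive. Your fresh standard shows that the stock and reporter work, but it never went through the incubation. The cause could be alkaline opening of the lactone ring or interference with the reporter, so buffering alone may not fix it.

I'd sort it out in this order:

1. Incubate 10 µM C6-HSL for 24 hours in sterile PBS and in sterile seawater R2A, the latter with and without 50 mM MOPS at pH 6.7. Measure the pH of these and a few spent cultures. A halo from PBS but none from plain R2A confirms the medium problem. If all give halos, growth may still be raising the pH.

2. If you kept the supernatants, take a few to pH 2 with HCl overnight, then return them to about 6.5 just before loading. Returning purple confirms ring opening, although both alkali and lactonases cause that.

3. Add fresh AHL to sterile medium and a few spent supernatants and load immediately. Weak halos would mean that salt or something else in the samples suppresses pigment. If so, extract with acidified ethyl acetate and assay the dried, redissolved extract.

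4. Rescreen in PBS. Grow the isolates in seawater R2A without AHL until turbid, pellet, wash once and resuspend at an OD600 of about 1 in PBS with 10 µM C6-HSL. Shake at 30°C, sampling at 0, 6 and 24 hours, with an incubated sterile AHL control on every plate. Include a known degrader if you have one, and check that the final pH stays below 7.5.

PBS can stress salt-dependent isolates and pelleting discards secreted enzymes, so you may miss some degraders. Buffered artificial seawater or buffered medium is an alternative, provided its incubated sterile control gives a strong halo. Count a hit only when live cells remove the signal while the sterile and heat-killed controls retain it.

Check the pH of the two cultures with faint rings as well, since they may just be acid producers that protected the AHL. Keep all 48 for the rescreen, as there could well be real degraders among them.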